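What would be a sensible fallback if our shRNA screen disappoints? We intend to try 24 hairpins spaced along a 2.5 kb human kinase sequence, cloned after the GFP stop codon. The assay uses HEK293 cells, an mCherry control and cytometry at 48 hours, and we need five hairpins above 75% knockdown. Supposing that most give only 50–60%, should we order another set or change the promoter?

Best answer: Both options assume that the number describes the hairpin alone, although your candidates also sit at very different places in a large test construct. When two things can raise a reading, it is easy to attribute it all to the one you had in mind.

Psychologists meet this when they count choices of the worse option as exploration. Once rewards reverse, a person who merely clings to an old favourite scores as a keen explorer.

You would be reading persistent green as a feeble hairpin, when some may be due to the insert. Perhaps translation continues after a distant cut, or the RNA folds differently. Either way, you could discard good reagents and subject their replacements to the same handicap.

Inserts of 1.5–3 kb can understate knockdown, and sites farther from GFP tend to look weaker, so change the reporter first. Split the kinase sequence into fragments of about 400–650 bp, leaving a few dozen bases around each site. Clone each directly after the stop codon and retest the existing hairpins on their matching fragments, each with its own empty-vector and non-targeting controls. Take those above about 75%, with mCherry unchanged, forward to the native transcript. Order more only if too few qualify.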